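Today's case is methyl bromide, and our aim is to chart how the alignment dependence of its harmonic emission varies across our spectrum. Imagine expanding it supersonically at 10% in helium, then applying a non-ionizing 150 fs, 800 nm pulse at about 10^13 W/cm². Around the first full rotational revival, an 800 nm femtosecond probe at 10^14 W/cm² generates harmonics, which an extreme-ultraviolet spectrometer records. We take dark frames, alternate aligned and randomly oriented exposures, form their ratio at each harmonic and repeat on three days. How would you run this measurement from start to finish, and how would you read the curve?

We expect the ratio at each harmonic to tell us how alignment changes the emission. We first overlap the beams in the jet with parallel polarizations, calibrate the spectrometer and confirm that the pump alone gives no harmonics. A rotational constant near 0.32 cm⁻¹ puts the full revival at about 52 ps, so we scan that region and settle at peak alignment. There we alternate pump-on and pump-off exposures at fixed probe intensity, subtract dark frames, integrate each harmonic and divide, taking our uncertainty from the three days. With an ionization energy of 10.5 eV, we expect harmonics up to roughly 30 eV, near order 19.

Could bromine's two almost equally abundant isotopes wash out the revival? They would have to rephase far enough apart that one was aligned while the other was not. But the heavy bromine sits close to the centre of mass, so the rotational constants differ by only about 0.4%. The first revivals are thus about 0.2 ps apart, while the alignment feature in a cold jet lasts roughly a picosecond or more. The slight blurring leaves both species aligned together, and every harmonic samples the same distribution of axes.

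We can therefore read the curve directly. Ratios above one mean that emission favours molecules lying along the probe polarization, and ratios below one mean that it favours those lying across it. Their variation with harmonic order is the alignment dependence we wanted, at our chosen probe intensity.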